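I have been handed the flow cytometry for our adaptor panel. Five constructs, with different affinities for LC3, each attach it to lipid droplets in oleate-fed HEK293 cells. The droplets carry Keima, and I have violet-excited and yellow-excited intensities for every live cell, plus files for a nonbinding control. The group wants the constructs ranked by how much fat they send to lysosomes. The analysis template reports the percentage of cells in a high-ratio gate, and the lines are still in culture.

A Keima ratio reflects both how much reporter is in lysosomes and how acidic those lysosomes are. Heavy droplet delivery can raise their pH, so my best construct could rank below a weaker one. Clamping cells at pH 4.5 would only prove that Keima responds.

The cytometer cannot show location, so I need confocal stacks of sister cultures with tagged LAMP1 and a spectrally separate lipid stain. I will fix one imaging cutoff at the 99th percentile of neutralized droplet ratios. For each construct, I need the fraction above it among LAMP1-enclosed droplets (s), free droplets (b) and all droplets (p). The fraction inside lysosomes is then (p − b)/(s − b). Where s nears b, I will use enclosure counts directly.

Expelled cargo is also invisible to my gate. I will stain surface LAMP1 without permeabilizing, and assay cellular and secreted triglyceride after six serum-free hours. Export would mean that residence understates delivery.

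The size of this bias is unknown. If s stays high throughout and secretion does not rise, I can keep the flow ranking.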